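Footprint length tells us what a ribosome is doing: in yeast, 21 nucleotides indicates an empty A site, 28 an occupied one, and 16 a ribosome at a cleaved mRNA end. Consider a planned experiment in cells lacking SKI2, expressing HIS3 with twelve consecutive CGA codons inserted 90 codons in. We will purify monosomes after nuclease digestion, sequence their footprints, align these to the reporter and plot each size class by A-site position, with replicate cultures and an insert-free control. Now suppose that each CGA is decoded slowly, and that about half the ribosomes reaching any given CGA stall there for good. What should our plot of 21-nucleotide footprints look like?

A ribosome waiting at CGA has an empty A site, so we expect 21-nucleotide footprints there. If half stop at each codon, about 50% stall at the first, 25% at the second and 12.5% at the third. Could ambiguous mapping within the repeat mislead us? A footprint extends roughly 15 nucleotides upstream of the A site, so reads from the first five CGAs retain HIS3 sequence that anchors them. Only about 3% of ribosomes get further, too few to change the picture. We should therefore see a sharp peak at the first CGA, absent from the insert-free control, roughly halving with each codon and fading by the fifth or sixth.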